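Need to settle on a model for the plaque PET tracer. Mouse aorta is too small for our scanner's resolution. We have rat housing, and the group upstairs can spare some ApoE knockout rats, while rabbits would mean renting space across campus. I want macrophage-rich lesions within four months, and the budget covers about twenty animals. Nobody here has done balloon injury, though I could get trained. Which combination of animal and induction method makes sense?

I would use New Zealand White rabbits with cholesterol feeding and balloon injury of the abdominal aorta. This reliably gives macrophage-rich lesions within four months in a vessel 3 to 4 mm across, and it is well established for PET. The rat aorta is only about half that width, and ApoE knockout rats often develop little plaque in that time, so a negative scan could tell you nothing about your tracer.

First confirm that a 3 to 4 kg rabbit fits your scanner, that the tracer binds the rabbit target, and that transport and radioactive animal housing can be approved. Then I would proceed as follows.

- Allocate about 14 rabbits to injury and diet, four to uninjured chow controls, and two to a supervised surgical pilot.
- Feed 0.2 to 0.3% cholesterol, monitoring weight, cholesterol and liver enzymes. Prolonged feeding at 1% risks liver failure.
- After two weeks, pass a 3F or 4F Fogarty catheter through the femoral artery and make three inflated pullbacks. Arrange training now, and have an experienced surgeon attend your first cases.
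- Image 12 to 14 weeks after injury, with contrast CT or MRI to locate the wall. Check pilot histology at about eight weeks.
- Validate uptake with gamma counting, autoradiography and RAM11 macrophage staining, using uninjured thoracic aorta as a less diseased comparison.

If training is the obstacle, feed rabbits about 0.5% cholesterol alone for 12 to 16 weeks. You will get foam cell lesions, although they are more variable and concentrated in the arch, near the cardiac blood pool. If rent is the obstacle, I would still take twelve rabbits over twenty rats.

Use the ApoE knockout rats if rabbits fail the scanner or binding checks. Combine a cholate-free Western diet with aortic balloon injury, confirm macrophage content in three or four animals first, and expect to rely heavily on autoradiography, since injured rat arteries mostly produce smooth muscle neointima. Avoid pushing them with a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), which can kill these knockouts within two weeks. Tolerance may differ between colonies, so check breathing and survival on your chosen diet for at least four weeks in that pilot.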